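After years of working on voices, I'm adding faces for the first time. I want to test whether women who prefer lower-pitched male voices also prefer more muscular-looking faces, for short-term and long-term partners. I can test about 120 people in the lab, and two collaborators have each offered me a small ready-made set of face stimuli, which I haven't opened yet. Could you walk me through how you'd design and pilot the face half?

I'd mirror your voice task, using forced choices between more and less muscular versions of the same face. Use about 20 male identities, judged once for a short-term and once for a long-term partner. Define both contexts, counterbalance the blocks, and randomise side and trial order.

Open both sets first, since they decide what's possible. Look for neutral expressions, standardised photography, ages near your participants' and suitable consent. Ask how any transforms were made, because masculinised faces based on male and female averages test something different from measured muscle or strength. Pick the better set rather than mixing them, especially if their formats differ, since women may prefer a heavier build in 3D models shown from two angles than in frontal photographs. If they're unmanipulated, transform them in Psychomorph or WebMorph by 50% each way between high and low muscularity prototypes matched for fat, height and age.

I'd pilot in two steps:

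- Have about 20 separate raters judge muscularity, weight and realism. Aim for roughly 80% picking the intended face as more muscular, and replace pairs that just look fatter.
- Run 10 to 15 women through the whole session. If nearly all prefer the same version, weaken the transform or use graded responses, since a correlation needs individual variation.

Analyse choices with a mixed logistic model, with pitch preference, context and their interaction as predictors and random effects for participant and face. With 120 women you have 80% power for a correlation around 0.25, so treat the context difference as secondary.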